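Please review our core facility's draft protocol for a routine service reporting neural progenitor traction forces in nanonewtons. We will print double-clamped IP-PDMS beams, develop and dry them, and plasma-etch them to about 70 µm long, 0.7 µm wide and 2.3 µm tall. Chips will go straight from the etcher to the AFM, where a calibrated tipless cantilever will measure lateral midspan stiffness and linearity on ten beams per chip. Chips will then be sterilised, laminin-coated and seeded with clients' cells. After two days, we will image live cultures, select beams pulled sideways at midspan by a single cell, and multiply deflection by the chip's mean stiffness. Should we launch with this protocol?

We are multiplying a deflection by a stiffness, so we need both to describe the same beam under the same conditions. The loading geometry matches, since we calibrate laterally at midspan and select cells pulling that way. Ten beams per chip give us a reasonable mean and expose fabrication scatter. Clamped beams stiffen as deflection approaches their width, but our linearity measurement should reveal that.

Now we follow the chip through time. We calibrate it dry and freshly etched, then use it after sterilisation, coating and two days in medium at 37 °C. A thin, soft laminin layer should add little stiffness. However, plasma treatment typically leaves silicones with a stiff oxidised skin that can age, crack or hydrate, and on a beam only 0.7 µm wide the surface carries much of the bending load. The polymer may also swell, lose uncured material or relax its drying stress.

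How much change would matter? With both ends fixed, any change in natural length becomes axial stress. The lateral buckling strain is about (π²/3) times the square of width over length, and with 0.7 over 70 we get roughly 0.03%. Expansion of that order could remove most of an unstressed beam's small-deflection stiffness, while similar shrinkage could roughly double it. With a typical silicone expansion coefficient, warming from room temperature alone gives a few tenths of a percent. Existing tension may keep our beams straight, but then their stiffness depends on that tension, which these same processes alter.

We cannot predict the net shift, and because every beam shares it, averaging will not remove it. We could deliver very repeatable forces that are wrong severalfold, so we should not launch as written. We should move the stiffness and linearity calibration into medium at 37 °C, using cell-free beams on each chip just after imaging, and report forces from those values.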